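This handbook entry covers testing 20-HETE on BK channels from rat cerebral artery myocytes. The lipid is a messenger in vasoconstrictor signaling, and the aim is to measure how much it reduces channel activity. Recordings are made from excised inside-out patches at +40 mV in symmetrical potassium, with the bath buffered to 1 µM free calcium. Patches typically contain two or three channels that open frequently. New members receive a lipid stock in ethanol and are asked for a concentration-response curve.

Use an ordinary comparison of activity before and during application. Extra preparation is needed when a calcium-mobilizing agonist is tested on an intact cell, where rising calcium can activate BK channels and obscure inhibition. Those cells are first brought to a high calcium plateau with ionomycin. These patches are excised, so the buffered bath already fixes calcium at the channel's inner face, and ionomycin has no role.

1. Match free calcium, pH and ethanol across all solutions. Each can affect BK gating, so a mismatch could be mistaken for an action of the lipid.
2. Dilute the lipid shortly before use and limit its exposure to air. Oxidation and adsorption to tubing reduce the delivered dose.
3. Let activity settle after excision, then record in vehicle at +40 mV until successive segments agree. Gating often drifts in a newly excised patch.
4. Apply increasing concentrations at the same voltage, allowing a steady response at each. Measuring too early understates the effect.
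5. Wash with vehicle solution and record again. Recovery helps distinguish inhibition from rundown, although lipids can wash out slowly.
6. Run other patches in vehicle for the same total time. These show how much activity is lost without treatment.
7. Calculate NPo = Σ(j × t_j)/T, where t_j is the time at the level with j open channels and T is the time analyzed. This accounts for overlapping openings.
8. Plot 1 − NPo(lipid)/NPo(vehicle baseline) against concentration. Normalizing within each patch allows for differing channel numbers.

A decrease beyond that in the time controls can be read as inhibition at the stated voltage and calcium concentration. Whether a particular hormone uses this route in intact cells is a separate question.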